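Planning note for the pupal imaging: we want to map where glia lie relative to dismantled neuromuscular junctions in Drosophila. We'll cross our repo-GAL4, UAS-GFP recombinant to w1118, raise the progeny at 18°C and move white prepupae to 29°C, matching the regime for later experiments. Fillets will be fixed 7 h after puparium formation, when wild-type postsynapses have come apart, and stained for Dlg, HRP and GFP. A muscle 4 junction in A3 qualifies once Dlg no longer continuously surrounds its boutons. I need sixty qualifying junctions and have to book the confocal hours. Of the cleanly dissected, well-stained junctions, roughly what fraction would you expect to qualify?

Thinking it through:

The wild-type timing suggests that nearly every junction should qualify, provided these animals follow the same schedule. Rearing at 18°C slows larval development, but collecting white prepupae resets the staging, and seven hours at 29°C should bring them at least about as far as seven hours at 25°C. Temperature alone is therefore unlikely to cause a large shortfall. Restricting the count to muscle 4 in A3 removes variation between muscles and segments, and poor preparations are already excluded.

The remaining difference is genotype. Crossing to w1118 does not make the progeny wild type. They carry an insertion at repo, a gene that governs glial differentiation, along with whatever else is on the recombinant chromosome. They also express GAL4 and GFP throughout their glia, and the shift to 29°C raises GAL4 activity just as dismantling begins. Strong GAL4 expression can disturb cells without any effector transgene. Because glia signal to the junction and help clear synaptic material, a glial disturbance could delay postsynaptic disassembly even while the animal looks correctly staged.

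A single copy of this driver is usually well tolerated, and much of Dlg removal depends on the muscle's own ecdysone response, so a delay is far from certain. However, the design samples one early time point, and the qualifying rule is the very event that might lag. A delay of a few hours could leave most boutons still surrounded by Dlg, with the qualifying junctions representing only the fastest subset.

The near-complete wild-type fraction is therefore an unsafe basis for booking. Provisionally allow for about one third qualifying, or roughly 180 junctions screened. That figure is a cautious planning guess held with low confidence. Before fixing the hours, score about ten driver progeny beside ten plain w1118 animals under the identical temperature regime, and book from the fraction seen in the driver progeny.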